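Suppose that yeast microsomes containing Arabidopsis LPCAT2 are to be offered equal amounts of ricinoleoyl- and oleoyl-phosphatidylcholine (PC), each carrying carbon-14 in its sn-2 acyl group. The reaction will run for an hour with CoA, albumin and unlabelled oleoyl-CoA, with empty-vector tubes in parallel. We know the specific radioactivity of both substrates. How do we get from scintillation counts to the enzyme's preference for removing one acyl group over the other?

Start with the fate of the label. Let R be the amount of an acyl group released from PC, recovered as acyl-CoA, A, or as free acid, F. Then R = A + F. Extraction leaves A with the aqueous phase and protein and carries F into the chloroform.

If p is the share recovered as acyl-CoA, then A = pR, so:

A(ricinoleate)/A(oleate) = [p(ricinoleate)/p(oleate)] × [R(ricinoleate)/R(oleate)].

The acyl-CoA ratio gives the preference only when the two shares match. Here they differ enormously. Oleate remains mainly acyl-CoA, whereas nearly all ricinoleate appears as free acid despite the unlabelled trap. The first factor is so small that it reverses a severalfold preference for ricinoleate.

Measuring both terms removes p from the problem. Obtain F by thin-layer chromatography of the chloroform phase. Obtain A by washing the aqueous phase and protein with chloroform, then saponifying, acidifying, extracting and separating their fatty acids. Convert each band's counts to nanomoles and subtract its empty-vector value. Report the preference as (A + F) for ricinoleate divided by (A + F) for oleate.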